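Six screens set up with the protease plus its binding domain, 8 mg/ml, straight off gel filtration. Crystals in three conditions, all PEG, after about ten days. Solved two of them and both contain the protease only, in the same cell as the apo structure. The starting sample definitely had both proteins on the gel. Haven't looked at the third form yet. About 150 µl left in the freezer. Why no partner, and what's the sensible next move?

Most likely the complex dissociates in the drop and the free protease crystallises in its favoured lattice, which has no room for the partner. The other strong possibility is that the protease digested the partner over those ten days. Both bands on a gel also don't prove a complex, so check that the gel filtration peak ran earlier than protease alone.

Look at the third form before spending more protein. Shoot it, and if the cell is new, solve it with the apo model and look for extra density. Meanwhile, run a gel of washed crystals, an old drop and freshly thawed stock. A missing or clipped partner in the drop points to proteolysis, while an intact one points to dissociation.

If it's intact, add a 1.5 to 2-fold molar excess of free partner and rescreen at both 4 and 20 °C, favouring low salt and a pH where binding is good. If it's cleaved, add an inhibitor that doesn't compete with binding, or remake the complex with a catalytically dead mutant.

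Your 150 µl covers about six plates at 200 nl per drop with some to spare, so hold it until you have those results, and avoid seeding from the apo crystals. If apo keeps winning, try a different partner boundary or fuse the two through a flexible linker.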